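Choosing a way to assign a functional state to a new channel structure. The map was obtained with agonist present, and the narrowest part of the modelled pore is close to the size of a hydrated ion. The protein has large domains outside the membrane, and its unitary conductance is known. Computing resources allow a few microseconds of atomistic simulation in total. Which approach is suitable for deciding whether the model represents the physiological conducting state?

I would simulate ion permeation under an applied voltage and compare conductance and selectivity with experiment. Agonist-bound structures can be pre-open or desensitised, and neither radius nor hydration alone settles a borderline case.

Keep the full protein, since overly compact outer domains can starve an open pore of ions. This can happen in pentameric channels and is less certain elsewhere. Relax it for about a microsecond with agonist bound, without backbone restraints or voltage, checking hydration and entrance widths. If the pore collapses, try restraining it alone.

Restrain the backbones of two late, still-open snapshots and the deposited model (5 kcal/mol/Å²) to preserve each state. For each, run three 150 ns replicates at both +250 and −250 mV, matching the experimental salt. A 50 pS channel should give roughly 80 crossings per microsecond. Include a closed structure as a control if available.

Agreement within about threefold, with the right selectivity and similar rectification, supports an open assignment, although standard force fields can underestimate potassium channel conductance tenfold. If only the relaxed snapshots agree, the assignment applies to them. A persistently dry pore argues against it. Spend any remaining time at lower voltage, since strong fields can wet a closed pore. A cheaper pore-only construct helps locate unexpected rectification, but can overestimate conductance or collapse if unrestrained.

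If the known conductance predicts only a handful of crossings, use umbrella sampling instead and estimate conductance from the free energy and diffusion profiles.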